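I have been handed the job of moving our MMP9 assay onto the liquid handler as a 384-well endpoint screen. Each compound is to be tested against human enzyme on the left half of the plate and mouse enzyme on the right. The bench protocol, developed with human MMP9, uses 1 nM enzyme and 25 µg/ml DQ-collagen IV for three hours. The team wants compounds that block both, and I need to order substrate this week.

Before ordering, I need to know that each enzyme cuts what I buy. Commercial DQ-collagen IV is human. Human MMP9 gives a usable signal on it at 1 nM, but mouse MMP9 reportedly gives none despite being active. With a single endpoint, the whole right half could look completely inhibited, or as though the dispenser had missed it. I will plan on gelatin for both halves and run a kinetic pilot.

First, I will write the species of every enzyme and substrate on the plate map.

Second, I will activate both enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.

Third, I will follow 25 µg/ml DQ-gelatin for 30 minutes, with dilutions centered on 0.25 nM human and 1 nM mouse enzyme. Those are only working concentrations. My activity comparison will be (sample slope − blank slope) / enzyme concentration, taken where initial rates scale with enzyme.

Fourth, since the mouse negative has little documentation, I will check it myself. Each enzyme goes in at 1 nM with 25 µg/ml collagen IV for three hours at 37°C, with excitation at 495 nm and emission at 515 nm. I expect the human signal to climb and the mouse signal to follow the no-enzyme wells.

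Fifth, I will interpret any flat mouse trace using the other wells. If human enzyme cuts that collagen and mouse enzyme cuts gelatin, the pairing is responsible. If mouse enzyme cuts neither, I will revisit activation and protein quality. Neither outcome tells me what happens on mouse collagen or in an animal.

Finally, I will pick a gelatin endpoint within the linear phase and well above blank. Each half gets its own uninhibited controls, and percent inhibition will be 100 × [1 − (inhibited − blank) / (uninhibited − blank)].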